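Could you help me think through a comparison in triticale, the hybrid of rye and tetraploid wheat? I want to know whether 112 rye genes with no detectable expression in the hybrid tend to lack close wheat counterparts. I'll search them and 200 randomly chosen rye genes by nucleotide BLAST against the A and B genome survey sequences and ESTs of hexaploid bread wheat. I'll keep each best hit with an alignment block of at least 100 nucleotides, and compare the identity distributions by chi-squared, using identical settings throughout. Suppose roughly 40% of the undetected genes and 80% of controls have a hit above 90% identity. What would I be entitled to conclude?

I'm looking at about 45 of 112 genes against 160 of 200, a gap of 40 percentage points with a rough 95% margin of 11. That is well beyond sampling noise, so I want to know whether the reference could create it.

Bread wheat isn't the actual tetraploid parent, and it has lost some genes. But losses during tetraploid formation are largely shared with the wheat in triticale, so those are real absences for this purpose. Only later losses, differences between lines and survey gaps would mislead me. These would generally have to remove both the A and B copies, with no EST filling in. The controls face the same reference, and their 80% hit rate shows that it works well. To explain the gap, about half of the expected close matches would have to vanish selectively from the undetected set. Dispensable genes may be lost somewhat more often, but I find that scale implausible.

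I'd also consider how the genes came to be called undetected. If wheat reads can map to rye sequences, a silent rye gene with a close counterpart could look expressed, enriching the list for divergent genes. That depends on mapping stringency. Even at 95% identity, a 100-base read carries about five differences, so rye-specific assignment should handle most pairs. I'd check that setting before interpreting the association biologically.

I'd conclude that rye genes undetected in triticale are substantially less likely than rye genes generally to have a close A or B genome counterpart, keeping genes without a qualifying hit in the denominators. I'd describe them as more often divergent or absent, since a hit below 90% can still be an orthologue. The comparison doesn't show that divergence causes silencing, or whether the undetected genes are silenced or deleted, which genomic PCR on the hybrid could distinguish.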